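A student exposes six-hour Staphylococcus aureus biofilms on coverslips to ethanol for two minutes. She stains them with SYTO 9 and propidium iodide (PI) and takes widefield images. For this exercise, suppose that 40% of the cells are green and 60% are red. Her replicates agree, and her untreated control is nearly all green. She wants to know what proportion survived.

Question 1. What can she conclude now?

Answer. At most 40% of imaged cells survived and at least 60% are damaged, provided extracellular PI staining is minor. SYTO 9 also occupies the cell perimeter, where PI fails to replace it. Damaged cells that seem to have lost their nucleic acids thus become PI-negative green rings, which look solid in widefield. Neither her replicates nor her control rules this out.

Question 2. Which cells need a closer look, and how?

Answer. The green ones do. She should resolve treated, untreated and killed cells by structured illumination, in separate channels. She then counts PI-free green interiors (I), red interiors regardless of rim (R), and PI-free hollow rings (H). Laboratories report mixed results and the evidence is qualitative, so she must find out whether her own samples contain rings.

Question 3. What would follow if half the green cells were hollow?

Answer. The intact fraction, I/(I+R+H), would be 20/(20+60+20), or 20%, so colour alone would have doubled it. She would still need colony counts to claim that those cells were viable.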